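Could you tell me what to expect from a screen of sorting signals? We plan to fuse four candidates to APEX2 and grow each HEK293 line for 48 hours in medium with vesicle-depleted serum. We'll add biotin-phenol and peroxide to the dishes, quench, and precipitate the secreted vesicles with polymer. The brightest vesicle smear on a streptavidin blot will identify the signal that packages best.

Your ranking relies on a reaction taking place while its targets are scattered through a large volume of medium. Chemistry that works in a layer of cells can fail in the particles they release, probably because these are so dilute, although the cells and medium may also use up the reactive ingredients.

Here the scattered targets are your vesicles. Expect smears from the cells and essentially blank vesicle lanes, even for a fusion that is well packaged. You could end up rejecting four good sorting signals, and precipitating after the reaction won't bring the signal back.

Pellet the vesicles first and label them afterwards. Take off the medium before adding any reagent, and clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes. Concentrate it about tenfold by ultrafiltration and precipitate with polymer. Give each intact pellet 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute, and quench before lysis. Blot for the fusion itself to rank packaging, and judge each smear against a pellet given no peroxide.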